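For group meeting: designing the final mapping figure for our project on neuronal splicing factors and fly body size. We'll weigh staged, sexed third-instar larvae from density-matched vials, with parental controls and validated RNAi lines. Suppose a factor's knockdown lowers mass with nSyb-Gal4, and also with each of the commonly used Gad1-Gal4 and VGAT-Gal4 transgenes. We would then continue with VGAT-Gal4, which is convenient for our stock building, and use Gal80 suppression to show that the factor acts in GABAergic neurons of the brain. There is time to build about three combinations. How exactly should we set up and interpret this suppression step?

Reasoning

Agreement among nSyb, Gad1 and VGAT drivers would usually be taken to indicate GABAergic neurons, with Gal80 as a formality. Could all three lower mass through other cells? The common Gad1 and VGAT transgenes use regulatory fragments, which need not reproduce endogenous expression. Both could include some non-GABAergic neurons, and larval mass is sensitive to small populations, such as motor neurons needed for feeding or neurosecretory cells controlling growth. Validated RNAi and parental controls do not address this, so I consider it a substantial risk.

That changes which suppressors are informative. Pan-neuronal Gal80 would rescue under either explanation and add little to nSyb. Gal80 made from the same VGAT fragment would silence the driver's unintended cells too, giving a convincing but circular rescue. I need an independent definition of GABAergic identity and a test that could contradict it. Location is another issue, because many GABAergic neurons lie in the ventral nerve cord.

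Would tsh-Gal80 deal with the strongest alternative, though? The obvious neurosecretory candidates are the insulin-producing cells, which are themselves brain neurons. A phenotype arising there should survive tsh-Gal80 and vanish with pan-neuronal Gal80, exactly as one from GABAergic brain neurons would. That tempting pair would give a persuasive figure under either explanation.

Whether the drivers include these cells is something logic can't supply, and the answer rests on limited experimental evidence. Larval VGAT-Gal4 does label them, whereas Gad1-Gal4 does not, and neither pattern is wholly GABA-positive. The matching losses of mass could thus arise in different neurons, and normal insulin signalling would not exclude that.

I would spend the three combinations on VGAT-Gal4 plus RNAi with Ilp2-LexA and LexAop-Gal80, the same without Ilp2-LexA, and the full combination without RNAi. A simple Ilp2-Gal4 knockdown cross can run beside them. Because this subtraction is untried with VGAT-Gal4, I would verify that the factor is restored in Ilp2-stained cells.

If subtraction restores mass and Ilp2-Gal4 knockdown lowers it, the insulin-producing cells are implicated, and Gad1-Gal4 probably reveals a separate site. Partial rescue despite good protection suggests several sites within the VGAT pattern. No rescue points to other cells without proving them GABAergic, so the figure should still name the drivers and leave the transmitter open.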